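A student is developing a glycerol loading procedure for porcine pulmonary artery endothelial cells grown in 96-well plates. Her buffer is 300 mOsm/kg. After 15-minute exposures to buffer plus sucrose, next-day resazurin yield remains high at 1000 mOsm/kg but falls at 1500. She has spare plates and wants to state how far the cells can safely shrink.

Run matched NaCl and sucrose series on the spare plates, and adopt a limit that both support.

**Question 1. Why is her existing curve insufficient?**

It combines shrinkage injury with any effect of sucrose itself. Although sugar avoids added ions, it can cost more adherent endothelial cells than salt at the same nominal osmolality. This pattern has not appeared in every laboratory, so she needs to measure it herself.

**Question 2. How does she make the comparison fair?**

She uses the same buffer, exposure and washes, and confirms osmolalities with an osmometer. For the 1500 mOsm/kg pair, she adds about 375 g sucrose or 38 g NaCl per kilogram of water. She normalizes each well's after/before signal to that of isotonic controls.

**Question 3. Suppose salt is tolerated at 2000 mOsm/kg, while the sucrose result repeats. What limit follows?**

She should use 1000 mOsm/kg, giving 300/1000, or 30% of the isotonic osmotically active volume. The cells may withstand more shrinkage, but the 15% suggested by salt could be unsafe in sugar solutions. She should inspect for detachment and confirm the limit in her full glycerol procedure.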